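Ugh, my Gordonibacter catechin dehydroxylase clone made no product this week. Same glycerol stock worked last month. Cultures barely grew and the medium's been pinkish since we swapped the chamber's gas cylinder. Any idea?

It's very likely oxygen. Assuming your medium contains resazurin, pink means it's oxidized, which would explain both poor growth and no product. Your stock is probably fine.

Check that the new cylinder is the right mix, since the catalyst needs hydrogen (usually supplied at about 5%). Then test the fittings with soapy water, swap in regenerated catalyst, and purge. Aim for 2 to 3% hydrogen in the chamber and oxygen below about 20 ppm.

Once fresh, reduced medium stays colorless overnight with its cap loose, restart from the stock and passage once before assaying. If growth still lags, check the mix's carbon dioxide and add about 10 mM formate. Sealed Hungate tubes of prereduced medium can tide you over.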